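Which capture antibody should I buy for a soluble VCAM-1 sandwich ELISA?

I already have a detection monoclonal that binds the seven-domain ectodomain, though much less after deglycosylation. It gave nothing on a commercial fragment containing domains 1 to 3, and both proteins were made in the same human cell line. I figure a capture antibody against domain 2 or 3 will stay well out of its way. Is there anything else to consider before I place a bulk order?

An antibody can ignore a multidomain fragment and still bind strongly to one domain from it, even with the expression host unchanged. Your blank therefore does not clear domains 1 to 3, and you could be buying a competitor for your detector. Nobody knows how common this is, since examples are few, so check directly.

Titrate the detector against all seven individual domains, your fragment and the ectodomain, with control antibodies for each domain.

Because your antibody depends on glycans, any hit is provisional. Knock out each N-linked site in that domain, without skipping the complex-type ones, and compare each mutant's area under the curve with wild type. Move the damaging mutations into the ectodomain, individually and in combination, and try a version lacking that domain. If binding persists, the hit may be incidental or backed up by other glycans.

Once a location holds up, choose a capture antibody against a distant domain. Try a small vial in the sandwich with real samples before ordering in bulk, since native glycans may differ.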